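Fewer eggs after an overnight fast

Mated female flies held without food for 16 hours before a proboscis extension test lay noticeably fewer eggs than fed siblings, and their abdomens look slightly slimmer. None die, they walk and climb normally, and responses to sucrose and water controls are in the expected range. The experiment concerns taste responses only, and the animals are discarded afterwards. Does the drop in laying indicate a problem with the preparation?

No, that is the normal response to a 16 hour fast. Egg production depends closely on food, especially protein, and slows within hours of its removal. The slimmer abdomens fit an emptied crop and gut and somewhat smaller ovaries.

The checks that matter for proboscis extension are survival, normal movement and the expected sucrose and water responses, and your flies pass all of them. Carry on as you are, keeping water available during the fast and holding its length and the time of testing constant so that hunger is comparable between batches.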